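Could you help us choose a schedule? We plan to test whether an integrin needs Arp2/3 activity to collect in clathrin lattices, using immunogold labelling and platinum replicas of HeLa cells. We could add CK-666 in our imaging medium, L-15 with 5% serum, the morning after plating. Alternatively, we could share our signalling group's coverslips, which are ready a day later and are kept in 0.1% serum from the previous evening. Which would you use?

Either way, you will be reading "drug added" as "activity gone". Suppression usually has a floor, which can vary with conditions, and a process that runs on what is left will seem not to need the target. Engineers meet this with T7 promoters in bacteria: even saturating repressor leaves some expression, and the leak grows as the promoter is driven harder.

Your floor is the branched actin that outlasts treatment. If it is enough to position the integrin, gold counts will barely move, and you will wrongly infer independence. For CK-666, the condition known to matter is serum. Branches remain abundant at 2–10% and become sparse at 0.1%, although the reason is unsettled.

Take the second schedule. Allow about 18 hours in 0.1% serum, then give 200 µM CK-666 for 4 hours at 37°C in L-15, also with 0.1%. Draw your 0.2% DMSO controls from the same starved batch, because low serum alone makes flat lattices larger and more frequent. Before counting gold, score those same images for lattices touching branched actin. Unchanged labelling is informative only if controls retain the networks and most treated lattices lack them.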